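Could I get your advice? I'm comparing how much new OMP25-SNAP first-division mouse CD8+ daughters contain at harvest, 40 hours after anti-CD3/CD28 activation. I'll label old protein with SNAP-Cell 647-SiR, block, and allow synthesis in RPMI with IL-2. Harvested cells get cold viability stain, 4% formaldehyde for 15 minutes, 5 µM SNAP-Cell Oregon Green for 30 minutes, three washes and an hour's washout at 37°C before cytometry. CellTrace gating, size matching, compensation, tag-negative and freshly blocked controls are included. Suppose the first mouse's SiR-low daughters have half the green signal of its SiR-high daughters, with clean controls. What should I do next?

The step I looked at hardest is adding Oregon Green after formaldehyde, because SNAP labelling needs a folded protein with a reactive cysteine. The tag generally retains useful activity after a brief fixation like yours, though, and signal above your freshly blocked control would show that it has. Both daughter populations are fixed and stained together, so a partial loss of activity should scale them similarly. Fixing first also stops synthesis, which means the staining and warm washout cannot add protein made after harvest.

Could old protein be passing as new? Incomplete blocking would give SiR-high cells extra green, which is the direction you see, but it would also appear in the freshly blocked sample. That control is clean, and your tag-negative cells likewise argue against retained free dye. Optical interference is no more persuasive. The dyes are well separated and compensated, and any energy transfer from Oregon Green to SiR would tend to dim the SiR-high cells, shrinking your difference.

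Smaller cells, or cells that had divided again, could be low in both colours, but your size matching and CellTrace gate address those possibilities. The populations might still differ in mitochondrial content, reporter expression or turnover. Those would be explanations for why they contain different amounts of new OMP25-SNAP, and would matter if you were claiming a synthesis rate or asymmetry between paired sisters. You are asking how much each population contains at harvest, and that is what your green signal reports.

I am fairly confident that you can take the result at face value for this mouse: its SiR-low daughters contain roughly half as much new OMP25-SNAP. What you don't yet know is how consistent that is between animals. Go ahead and repeat the experiment in independent mice with the same protocol, gates and controls, and report the ratio of green signal between the two populations for each mouse.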